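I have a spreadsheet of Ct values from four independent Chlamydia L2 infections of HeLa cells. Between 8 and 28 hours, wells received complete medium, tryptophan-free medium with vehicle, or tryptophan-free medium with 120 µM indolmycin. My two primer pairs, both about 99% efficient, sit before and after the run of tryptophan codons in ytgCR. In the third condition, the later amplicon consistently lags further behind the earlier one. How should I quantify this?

Compute 2^(Ct5′ − Ct3′) for every sample, then compare the log ratios between conditions, paired by infection. The comparison with vehicle isolates the drug's contribution.

Treatment strength is a worry when a flat ratio comes from tryptophan withdrawal alone, since bacteria can look thoroughly starved without losing downstream RNA. Your design already includes indolmycin without competing tryptophan, and ytgCR has responded, so that worry does not apply. Report the fold decrease and its uncertainty as polarity, leaving open whether termination or RNA decay produced it.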